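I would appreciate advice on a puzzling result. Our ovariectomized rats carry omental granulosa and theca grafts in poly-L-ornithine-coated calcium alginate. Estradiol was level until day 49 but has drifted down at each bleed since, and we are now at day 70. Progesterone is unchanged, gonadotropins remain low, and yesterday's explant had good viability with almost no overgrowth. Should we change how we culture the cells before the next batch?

The usual response is to adjust the culture to prevent luteinization, but flat progesterone makes the gel a better first suspect. It may be calcifying, even around healthy cells. Keep measuring estradiol weekly through day 90, because your other readouts can miss this loss, and stain explants with von Kossa. Next time, compare otherwise identical strontium-gelled and calcium-gelled capsules. Mineral and decline with calcium alone would implicate the gel, while decline in both points toward cells or oxygen. Run that check before switching, because labs' results conflict and evidence for strontium is slight.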